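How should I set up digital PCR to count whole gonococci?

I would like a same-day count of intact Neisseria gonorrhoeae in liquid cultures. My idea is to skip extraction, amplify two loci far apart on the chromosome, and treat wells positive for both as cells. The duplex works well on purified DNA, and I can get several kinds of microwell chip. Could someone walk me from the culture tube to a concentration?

The most important thing is to put the cells into the wells before they meet the PCR mix. Gonococci lyse under alkaline conditions, including in PCR reagents. If you premix in the normal way, DNA from broken cells spreads among wells, so you can lose double positives and gain singles. Adding cells last and rushing only shortens the exposure. Once a cell is confined, it can burst and both targets stay together.

1. Pick a chip that accepts successive additions, such as a suction-loaded array of dead-end wells. Test this first, since chips that fill in one pass may leave no room or wash cells out. The volumes below suit about 2,000 wells holding 12 µL.
2. Prepare 8 µL of cell-free mix containing your primers, probes and 5 µL of 2x master mix.
3. Dilute the culture in fresh, PCR-compatible medium such as Graver-Wade, aiming for about 0.1 cells per well.
4. Load 2.5 µL of suspension alone, containing roughly 250 colony-forming units, to partly fill the wells.
5. Load the mix and seal immediately with oil.
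6. Cycle, starting with 10 minutes at 95°C.
7. Find the fractions of wells negative for A (qA), for B (qB) and for both (q0). Cells per well equals ln[q0/(qA × qB)], which corrects for chance pairing of fragments.
8. Multiply by the well count and dilution factor, and divide by the volume of suspension in those wells.

Check a dilution series against plate counts. Also run supernatant from a 15-minute spin at 1,000 × g. It should give few doubles and about as many singles as the whole suspension. Some singles come from natural autolysis, but an excess in the suspension suggests handling damage.

How much this gains over very fast premixing is not established, so run a premixed sample too. If your chip cannot take two additions, change chips or validate rapid premixing with a series of hold times.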